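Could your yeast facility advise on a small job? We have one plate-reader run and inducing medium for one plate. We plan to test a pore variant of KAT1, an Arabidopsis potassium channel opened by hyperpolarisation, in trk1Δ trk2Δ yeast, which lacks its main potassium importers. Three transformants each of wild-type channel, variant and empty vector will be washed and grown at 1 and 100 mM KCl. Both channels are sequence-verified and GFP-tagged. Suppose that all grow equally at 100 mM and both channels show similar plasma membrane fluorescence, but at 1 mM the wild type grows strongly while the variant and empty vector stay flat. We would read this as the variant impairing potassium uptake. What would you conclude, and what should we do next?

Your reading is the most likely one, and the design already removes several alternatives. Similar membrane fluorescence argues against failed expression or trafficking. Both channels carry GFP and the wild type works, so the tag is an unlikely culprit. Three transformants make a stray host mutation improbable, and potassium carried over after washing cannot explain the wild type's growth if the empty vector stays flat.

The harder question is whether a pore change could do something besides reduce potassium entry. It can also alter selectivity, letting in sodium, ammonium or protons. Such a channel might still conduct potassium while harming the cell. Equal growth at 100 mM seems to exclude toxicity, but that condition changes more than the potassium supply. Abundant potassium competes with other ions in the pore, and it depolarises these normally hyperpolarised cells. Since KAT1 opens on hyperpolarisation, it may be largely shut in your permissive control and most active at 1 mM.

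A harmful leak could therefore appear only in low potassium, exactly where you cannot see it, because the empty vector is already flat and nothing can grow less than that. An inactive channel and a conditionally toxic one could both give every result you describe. Would that overturn your reading, though? You claim only that the variant impairs potassium uptake. A pore that lets competing ions in at 1 mM would most plausibly displace potassium or run down the voltage that draws it inward, which is another way of impairing net uptake. Nothing you describe points to a leak, and distinguishing it from a blocked pore is a separate question about mechanism.

What the comparison does need is a concentration at which a working channel can rescue growth. Channels poorly suited to uptake can fail at 1 mM even when intact, although experience with that varies between laboratories and it needs checking locally. Your plate already contains that check. KAT1 opens at the negative voltages these cells maintain, and strong wild-type growth beside a flat empty vector shows that 1 mM discriminates in your own medium. Further concentrations are not needed to establish it.

Run the plate as designed. If the results are as you describe, I would conclude with good confidence that the variant impairs KAT1-mediated potassium uptake in yeast at 1 mM, despite reaching the plasma membrane. Report that with the growth curves and images, without claiming that the channel carries no current. If you later want to know whether conductance, gating or selectivity changed, electrophysiology is the next step.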